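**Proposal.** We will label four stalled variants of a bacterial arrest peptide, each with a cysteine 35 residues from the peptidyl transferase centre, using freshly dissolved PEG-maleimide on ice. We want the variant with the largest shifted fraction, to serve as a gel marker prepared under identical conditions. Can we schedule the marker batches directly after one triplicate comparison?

**Review.** Maleimide hydrolysis during storage would be a common objection, but your solution is fresh. More interesting is that you rank samples on a score with several contributors, which invites crediting the wrong one. In perception tests, for example, unequal visibility of items can pass for better mental processing, probably by aiding guesses.

Something comparable may well occur here. Exposed cysteines plateau at construct-specific levels, so an extended chain can label less than a compact one and be wrongly thought more buried.

That mistake arises only when labelling is used to infer shape. You want the shifted fraction itself, measured under the conditions you will use. A variant that wins through a higher plateau makes just as good a marker. Compare the raw fractions, choose the highest, and schedule the batches as proposed.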